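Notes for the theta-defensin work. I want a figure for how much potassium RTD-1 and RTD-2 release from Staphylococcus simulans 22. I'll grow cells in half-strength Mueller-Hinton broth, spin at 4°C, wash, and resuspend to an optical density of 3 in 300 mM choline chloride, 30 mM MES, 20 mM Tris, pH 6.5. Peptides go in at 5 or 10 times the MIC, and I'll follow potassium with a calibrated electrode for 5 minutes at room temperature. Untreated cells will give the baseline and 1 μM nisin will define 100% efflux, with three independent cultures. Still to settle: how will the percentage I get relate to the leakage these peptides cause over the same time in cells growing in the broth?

The percentage will probably underestimate leakage in growing cells, and could be near zero despite real activity. Cationic defensins often need an inside-negative membrane potential to permeabilize bacteria, and these cells will be chilled, washed and left without fuel. Growing cells keep that potential charged. Nisin will not flag the problem, because it docks on lipid II and at 1 μM may still empty poorly energized cells. Untreated cells will only show background leakage.

I'll energize the suspension with 10 mM glucose for several minutes before adding peptide, and run glucose-free and glucose-plus-CCCP samples alongside, each with its own baseline. That will size the effect, and the energized figure will be the better guide to broth.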